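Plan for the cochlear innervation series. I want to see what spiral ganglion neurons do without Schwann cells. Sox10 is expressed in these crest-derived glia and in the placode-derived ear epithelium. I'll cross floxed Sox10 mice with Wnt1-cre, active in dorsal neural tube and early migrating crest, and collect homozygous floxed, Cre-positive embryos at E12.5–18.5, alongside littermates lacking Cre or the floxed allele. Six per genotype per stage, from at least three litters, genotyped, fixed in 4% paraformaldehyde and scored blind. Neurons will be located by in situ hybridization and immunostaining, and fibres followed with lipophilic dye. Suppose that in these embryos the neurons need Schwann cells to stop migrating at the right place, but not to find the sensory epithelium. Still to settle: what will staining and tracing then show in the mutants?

Staining will show spiral ganglion neurons in the wrong place, most likely carried past their normal position in Rosenthal's canal towards the modiolus or beyond. Dye tracing will nevertheless show their peripheral fibres reaching the organ of Corti. Littermates will have a compact spiral ganglion with orderly radial bundles.

The neurons come from the otic placode, so they will still form and leave the epithelium, but will lack the glia that halt them. Displacement should become clearer over the series. Their fibres will take longer, probably less tidy routes, while still responding to cues from the target.

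Could Wnt1-cre also remove Sox10 from that target? To explain the phenotype, it would have to recombine in a substantial share of the cochlear epithelium. That tissue is overwhelmingly placodal, and any small contribution from Cre-expressing cells would leave most of it with Sox10 intact. The main loss is in the crest-derived glia, so misplaced cell bodies with correctly directed fibres can reasonably be attributed to missing Schwann cells.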